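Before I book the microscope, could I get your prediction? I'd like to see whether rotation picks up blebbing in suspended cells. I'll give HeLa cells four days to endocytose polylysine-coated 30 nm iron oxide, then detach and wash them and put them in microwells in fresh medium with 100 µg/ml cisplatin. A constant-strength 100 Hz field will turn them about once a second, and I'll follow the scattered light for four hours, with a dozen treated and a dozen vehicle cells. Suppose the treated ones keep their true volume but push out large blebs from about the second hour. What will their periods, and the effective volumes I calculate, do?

I first ask what sets the period. The cells turn far more slowly than the 100 Hz field, so they are rotating asynchronously, with a roughly steady magnetic torque balanced by viscous drag. The period is then proportional to viscosity times volume times a shape factor, divided by that torque. Large blebs project outwards and increase drag even when true volume is conserved.

Could the torque fall instead, through loss of nanoparticles? A 20% longer period would require losing roughly a sixth of the effective magnetic material. Endocytosed iron oxide is generally degraded or exported over days, so that is unlikely within four hours, and ordinary loss would also slow the vehicle cells. Blebs mostly contain cytosol and remain attached, leaving the loaded endosomes in the rotating body.

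Sticking to the well could also slow a cell, but would tend to cause jerky rotation or stalls in both groups. Without blebbing, I would expect fairly flat traces, so sustained slowing that coincides with visible protrusions in treated cells would be persuasive.

I predict that treated cells will hold near one second initially, then show longer and probably more variable periods from about the second hour, while vehicle cells stay near baseline. An increase of tens of percent is a rough expectation, depending on bleb size and position. Calculated effective volumes will rise in the same proportion, so a period going from 1.0 to 1.3 seconds reads as 30% more volume. Rotation should therefore detect the blebbing, with the increase reflecting shape and drag although true volume is unchanged.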